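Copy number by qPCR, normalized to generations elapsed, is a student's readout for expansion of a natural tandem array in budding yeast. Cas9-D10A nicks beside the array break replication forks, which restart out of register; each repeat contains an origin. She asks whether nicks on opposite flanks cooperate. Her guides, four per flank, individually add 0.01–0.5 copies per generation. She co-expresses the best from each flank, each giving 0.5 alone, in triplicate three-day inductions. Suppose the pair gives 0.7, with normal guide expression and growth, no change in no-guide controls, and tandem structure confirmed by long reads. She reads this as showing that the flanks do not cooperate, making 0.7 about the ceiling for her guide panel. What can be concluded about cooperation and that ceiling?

If the two nicks contributed independently and their gains added, the pair would give about 1.0 copy per generation. A value of 0.7, assuming the triplicates resolve the difference, exceeds either guide alone but falls short of their sum. Normal expression and growth argue against poor guide production or toxicity, the no-guide controls exclude background drift, and long reads establish that the added copies are tandem.

If the flanks cannot cooperate and the process saturates, 0.7 is a natural result. The question is whether flanks that can cooperate could give it too.

The qPCR measures net change, meaning copies gained minus copies lost. Because the repeats contain origins, forks can travel outward to both nicks in the same S phase. With one flank broken, the end can restart out of register on an otherwise intact template. With both broken, the array may be cut loose from its flanks on one chromatid, or the sister needed for repair may itself be broken. Repair between repeats can then remove copies as well as add them. Such contractions could leave viable cells with perfectly tandem arrays, so the stated controls would not expose them.

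Coincident breaks should be most frequent with the two most active guides, which is the only pairing tested. Net gain could therefore rise with nicking activity, peak and then fall. A strong guide with a weaker partner might gain help from the second flank while incurring fewer double breaks, and could exceed both its additive expectation and 0.7. This is a possibility rather than a finding, but a plateau and the far side of a peak look identical from one point. Ranking guides singly does not establish their ranking in pairs.

The result thus shows only that this pair is less than additive in net expansion. It establishes neither a general absence of cooperation nor a ceiling for the panel. She should test the sixteen cross-flank pairs, including the weak guides, and compare each with the sum of its single-guide rates measured alongside.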